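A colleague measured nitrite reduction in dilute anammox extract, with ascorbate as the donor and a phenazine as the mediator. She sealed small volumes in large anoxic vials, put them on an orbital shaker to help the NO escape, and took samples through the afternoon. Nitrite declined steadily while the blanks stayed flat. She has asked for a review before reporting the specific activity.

Shaking to drive off a gaseous product is customary, but in this assay it can lower activity, so her figure may be an underestimate. Flat blanks cannot rule that out. She should keep the generous headspace, with 0.3 mL in a 20 mL vial, and repeat the incubation without agitation for two to four hours. At such slow turnover, diffusion should remove NO adequately. Because the effect is sparsely documented and unexplained, she should include shaken replicates, with enzyme-free blanks for each treatment, and report the static rate unless shaking proves beneficial.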